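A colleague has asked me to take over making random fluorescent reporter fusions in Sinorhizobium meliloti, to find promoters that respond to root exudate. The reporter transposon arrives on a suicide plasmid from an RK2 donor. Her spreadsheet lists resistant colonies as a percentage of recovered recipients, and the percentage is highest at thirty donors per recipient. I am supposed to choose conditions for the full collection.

Each percentage comes from dividing one plate count by another, and both include only cells that lived through conjugation. The figure could rise while the actual number of fusions falls. That is plausible here, because our plasmid encodes no entry exclusion and a crowd of donors can mate with a recipient until it dies.

I'll retrieve her raw counts and build a version with trbK inside the transposon, so that arriving DNA curbs further mating. It needs a rhizobial promoter and ribosome-binding site, arranged so they won't drive the reporter. I'll also check for restriction and CRISPR targets that could prevent its expression.

Both versions will go through triplicate matings at 1:1, 10:1 and 30:1, with one recipient input and one duration. After counterselection, I'll record fusions per mating and viable recipients relative to a no-donor sample. I don't know whether TrbK protects this species, especially at 30:1, so I need to see survival recover. If cells still die, I'll reduce donor exposure. If they survive well anyway, the original plasmid may suffice. The number of distinct fusions will settle my choice.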